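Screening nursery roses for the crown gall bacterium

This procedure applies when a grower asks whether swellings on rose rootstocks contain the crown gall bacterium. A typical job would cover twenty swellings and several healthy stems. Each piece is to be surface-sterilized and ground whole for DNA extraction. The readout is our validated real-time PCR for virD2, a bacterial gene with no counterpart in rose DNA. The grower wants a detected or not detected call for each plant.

Gall extracts are rich in plant DNA, which matters when broad-range 16S primers are used to survey a community. Those primers also amplify chloroplast and mitochondrial rRNA genes. Such surveys need a sequenced pilot and, if host reads stay high, blocking oligos, whose benefit differs by lab and is checked against unblocked reactions. Here the target is virD2. Its primers do not amplify organelle rRNA genes, so the ordinary diagnostic procedure applies.

1. Sample living tissue from the outer part of each swelling, using a clean blade for every plant. The bacteria are unevenly distributed, so combine several small pieces.

2. Extract the DNA alongside a tube containing no tissue. This blank reveals contamination introduced during handling.

3. Bring each extract within the assay's validated input range. Overloading carries more phenolics and polysaccharides into the reaction, and both can inhibit the polymerase.

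4. Set up duplicate reactions under the established cycling conditions. Changing the mix or program would mean that the known detection limit might no longer apply.

5. Include positive control DNA, healthy rose DNA and a no-template control. These show, respectively, that the reagents work, that the plant background gives no signal and that the mix is clean.

6. Spike a separate aliquot of each negative extract with a small amount of control DNA. If it amplifies later than the same spike in water, dilute or repurify the extract and repeat, because inhibition can hide a true positive.

7. Score the curves against the validated cutoff, and repeat any duplicates that disagree. Targets near the detection limit can appear in one well and miss the other by chance.

When the controls behave correctly, report each plant as detected or not detected from the standard assay, with no blocking oligos added.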